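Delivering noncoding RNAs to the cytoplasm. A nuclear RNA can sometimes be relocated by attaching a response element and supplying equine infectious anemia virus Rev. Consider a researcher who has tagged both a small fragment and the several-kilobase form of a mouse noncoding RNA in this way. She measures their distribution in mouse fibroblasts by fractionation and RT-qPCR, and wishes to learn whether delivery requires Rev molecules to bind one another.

A mutant reveals the role of one function only if its other functions survive. Rev L95D, the obvious choice, fails this requirement because it loses both self-association and nuclear localization. It would make either cargo appear to need multimers.

Two better reagents exist. Appending an SV40 nuclear localization signal to the C-terminus of full-length L95D returns some protein to the nucleus without repairing assembly. Strong export by this fusion indicates tolerance of poor multimerization, whereas a slight decline is uninformative. E109K has normal localization and a weaker assembly defect, so its failures are more telling than its successes.

The researcher should verify localization and self-association in her fibroblasts, then titrate the chosen mutant beside wild-type and no-Rev controls, quantifying total RNA and both fractions. She must test both cargoes, since the need for multimerization tends to rise with length and a fragment cannot speak for its parent. Dependence is supported when a cargo suffers distinctly more than a short, Rev-dependent control.

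No fixed length threshold applies, and the trend may partly reflect inhibitory elements in longer RNAs. Its extension to noncoding cargoes needs checking through this paired measurement.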